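How much gets past a block that is assumed to be complete? In mice, DNA inserted to interrupt a gene can leave certain retinal cells normal, although deleting the gene harms them. The interruption probably lets some working message through.

Software told to cancel the natural wobble in a speaker's vowels can still deliver much of it to the ears, probably because its tracking is imperfect. In both cases, an unmeasured remainder can make something important look irrelevant.

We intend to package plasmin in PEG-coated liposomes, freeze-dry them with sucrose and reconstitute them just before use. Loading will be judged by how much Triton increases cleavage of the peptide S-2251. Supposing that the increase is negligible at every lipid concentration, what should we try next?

The assumed block here is the bilayer. Should substrate get past it, enclosed plasmin would register before lysis, and we might reformulate a product that already works. Unlike the leaks above, this one could provide a readout.

In freeze-dried echogenic liposomes, enclosed tPA can act on small substrates while escaping protein inhibitors. That finding is not uniform across laboratories, so test it for plasmin before changing the recipe. Add α2-antiplasmin to intact liposomes, starting at a twofold molar excess and increasing to a plateau. Repeat after five minutes in 0.5% Triton, and with free plasmin, both of which should be almost wholly inhibited. A rate that persists only in intact liposomes is the quantity sought. Divide it by their uninhibited rate to estimate the protected fraction.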